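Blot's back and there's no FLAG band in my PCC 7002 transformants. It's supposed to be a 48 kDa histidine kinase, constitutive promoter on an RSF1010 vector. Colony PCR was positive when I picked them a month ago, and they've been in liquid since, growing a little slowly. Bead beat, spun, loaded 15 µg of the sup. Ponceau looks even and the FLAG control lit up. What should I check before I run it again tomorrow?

My first bet is that the kinase went out with the pellet, since many histidine kinases are membrane proteins. Check the sequence for transmembrane helices tonight, though even a soluble kinase can aggregate.

Tomorrow, run whole lysate, supernatant and resuspended pellet at equal cell equivalents, alongside wild type and your FLAG control. Lyse cold with protease inhibitors, and warm in sample buffer with 2% SDS and DTT at 37 °C for 30 minutes, because boiling can aggregate membrane proteins. A band in the pellet settles it.

The other strong possibility is that a month in liquid has selected for cells that stopped expressing it, and slow growth would fit a burden. PCR today's culture across the promoter and whole gene, with the original plasmid as a control. Sequence the product even if the size is right, checking the ribosome binding site and that FLAG is in frame. If it has mutated, go back to the original plate or make fresh transformants, then blot and freeze several early. If that recurs, use an inducible promoter.

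If the sequence is intact and every fraction is blank, suspect low abundance or a clipped tag. Load 40 to 50 µg or enrich on anti-FLAG beads, then try tagging the other end.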